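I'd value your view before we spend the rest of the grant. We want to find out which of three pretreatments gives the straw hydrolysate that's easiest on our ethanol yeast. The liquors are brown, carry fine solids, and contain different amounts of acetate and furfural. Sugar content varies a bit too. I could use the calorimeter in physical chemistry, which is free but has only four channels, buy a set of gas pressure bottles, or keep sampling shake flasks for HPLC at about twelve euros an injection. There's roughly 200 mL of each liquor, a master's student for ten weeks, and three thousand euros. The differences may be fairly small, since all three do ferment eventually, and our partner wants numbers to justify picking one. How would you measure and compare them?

I'd follow CO2 production in small parallel fermentations and use HPLC only for starting and final samples. Colour and solids don't interfere, and you can afford the replication that small differences need. The cheapest way is to weigh bottles fitted with airlocks on a milligram balance, so try that before buying pressure bottles.

Adjust the liquors to the same pH, around 5.5, because acetate toxicity depends strongly on it. Measure their sugars, top them up to equal levels, and add identical nutrients. Use 15 mL cultures at 30 °C with gentle shaking and about 0.5 to 1 g/L dry yeast, since a heavy inoculum hides inhibition. At 50 g/L glucose, each should lose about 350 mg. Include a sugar-matched control without inhibitors and a water bottle to correct for evaporation.

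Spend two weeks practising on synthetic medium, then pilot with 20 mL of each liquor. Run near full strength and half strength in triplicate, twice, with independent yeast cultures. That uses about 135 mL more and leaves a reserve. Freeze the liquors in well-mixed portions, and weigh every two hours during active fermentation, staggering starts to cover the night.

Agree the deciding measure with your partner beforehand. I'd use time to half the expected CO2, supported by maximum rate and ethanol yield, all with confidence intervals. About 60 injections for sugars, ethanol, acetate and furfural cost €720, though check whether furfural needs a separate method. Include one unadjusted-sugar run of each liquor from the reserve, since that is what the partner would ferment.

Automatically logging, venting pressure bottles are worth buying if overnight gaps spoil the pilot, provided they suit such small volumes. The calorimeter is the better fallback if liquor runs short or lags differ only slightly. Run three liquors and a control, rotating channels between repeats, and check that the ampoules can handle the CO2. If the liquors still tie, choose on sugar recovery per kilogram of straw and pretreatment cost.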